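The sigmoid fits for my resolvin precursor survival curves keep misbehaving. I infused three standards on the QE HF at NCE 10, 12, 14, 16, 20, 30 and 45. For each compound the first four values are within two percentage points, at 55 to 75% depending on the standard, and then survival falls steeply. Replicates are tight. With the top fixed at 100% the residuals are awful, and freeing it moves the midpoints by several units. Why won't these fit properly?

Your first four settings are probably measuring the same thing. On the QE HF, lipid mediator spectra often barely change below about NCE 18, so you effectively have one plateau point, with only NCE 20, 30 and 45 describing the fall. That constrains a sigmoid poorly, and one forced to reach 100% cannot fit a plateau at 55 to 75%. Freeing the top moves the midpoint because it now marks half the plateau rather than 50% absolute survival.

The NCE 10 spectra should help explain the low plateau:

- If water and CO2 losses make up the remainder, the lowest settings may deliver much the same effective energy, though that cause is unproven. Fragile precursors may also fragment during transfer or trapping.
- If unrelated peaks also appear in a solvent blank, background is inflating your denominator. Narrow the isolation to about 1 m/z and count only the precursor and its assigned fragments.
- If the precursor is nearly alone, check the calculation. Dividing by MS1 intensity includes transmission losses, so use intensities from the same MS2 scan.

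Next time, measure NCE 10, every 2 units from 18 to 34, then 40 and 45. Check each compound's plateau edge: if 10 and 18 differ, add 16 and 17. Fit and predict only from the edge upward, and report the plateau separately, since it may not be the curve's true top. Fix the bottom at zero if the precursor disappears, and report the energy at 50% absolute survival with confidence intervals. If a sigmoid still leaves patterned residuals, interpolate that energy directly. Until then, I wouldn't rank the compounds on small midpoint differences.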